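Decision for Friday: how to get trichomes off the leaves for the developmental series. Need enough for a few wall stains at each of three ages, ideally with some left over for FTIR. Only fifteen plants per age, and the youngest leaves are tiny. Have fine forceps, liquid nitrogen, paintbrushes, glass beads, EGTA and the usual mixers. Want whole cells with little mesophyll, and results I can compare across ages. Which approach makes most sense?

I'd use EGTA and glass beads, which give mostly whole cells. Frozen brushing snaps them, and forceps are too slow for FTIR.

Vortex each age's leaves in PBS with 50 mM EGTA (pH 7.5), using about 15 ml and 50 mg of fine beads per 1.5 g, for four 30-second bursts with rests on ice. Scale down for the youngest. Remove leaves with coarse mesh, then catch and rinse trichomes on a 70 to 100 µm strainer.

Keep timings identical, since EGTA removes some pectin. Use the same mixer and speed too, as gently stirred Arabidopsis trichomes take up toluidine blue more slowly than vortexed ones. Immature hairs release poorly, so try spare young leaves before Friday. If most stay attached, stain on the leaf at every age.

Set aside staining aliquots first, then wash the rest thoroughly in water for FTIR. The youngest will probably need an FTIR microscope.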